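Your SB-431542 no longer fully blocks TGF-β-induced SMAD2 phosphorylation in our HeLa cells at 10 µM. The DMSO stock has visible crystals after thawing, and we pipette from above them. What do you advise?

The crystals are almost certainly the cause. Compound that has come out of solution leaves the liquid above it weaker than labeled, so your cells are getting less than 10 µM, a dose that normally blocks SMAD2 phosphorylation in HeLa cells. This usually happens when DMSO absorbs water during repeated opening, or when a concentrated stock isn't fully redissolved after freezing.

Warm the closed tube to 37 °C for 5 to 10 minutes, then vortex or bath-sonicate until it is completely clear. If it clears and stays clear at room temperature, it will do for a pilot. However, removing the weaker liquid has left the tube with an unknown, probably higher, total concentration, so I'd replace it for anything quantitative.

Make the new stock at 10 mM in fresh anhydrous DMSO. That is about 3.84 mg/mL for the anhydrous compound, but use the molecular weight on your vial, since hydrates differ. Store tightly capped single-use aliquots at -20 °C, and let each reach room temperature before opening. Dilute 1:1,000 into warm medium and mix immediately, because cold buffer and concentrated aqueous intermediates encourage precipitation.

To confirm the fix, compare the redissolved and fresh stocks at 1, 3 and 10 µM. Pretreat for 30 to 60 minutes, add 1 to 2 ng/mL TGF-β1 with the inhibitor still present, and lyse after 45 to 60 minutes. Include unstimulated and TGF-β1-only wells with 0.1% DMSO, and blot for phospho-SMAD2 and total SMAD2. Fresh stock at 10 µM should bring the signal to baseline or below.

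If it doesn't, check that the inhibitor isn't being lost in a medium change, since it washes out readily, and that your antibody detects the C-terminal Ser465/467 sites, since other kinases phosphorylate the linker. Then try 1 µM A83-01 alongside. If that works while fresh SB-431542 fails, the powder is suspect, and the lot number and blot will support a replacement request.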